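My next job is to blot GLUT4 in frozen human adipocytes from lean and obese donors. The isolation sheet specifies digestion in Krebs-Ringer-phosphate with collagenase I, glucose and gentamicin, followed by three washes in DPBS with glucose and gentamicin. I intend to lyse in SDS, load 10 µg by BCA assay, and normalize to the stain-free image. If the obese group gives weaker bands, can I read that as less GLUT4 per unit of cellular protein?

The thing that would make me hesitate with isolated fat cells is bovine serum albumin (BSA). When it is in the isolation buffers, it can remain after three extra washes and be measured as sample by both the BCA assay and the total protein image. Lanes then get less cellular material than intended without looking wrong. Depending on the antibodies, there can also be a false band at roughly 60 kDa, just above GLUT4.

Reading the sheet again, I see salts, enzyme, sugar and antibiotic in the digest, and salts, sugar and antibiotic in the washes. These cells never meet BSA, so there is none to carry into the lysate. I have no reason to spend sample on an anti-BSA strip or give up lanes to albumin standards.

I'll load the planned 10 µg, image total protein just after transfer, and keep exposures within the linear range. If normalized bands are consistently weaker across the obese donors, I'll report less GLUT4 per unit of cellular protein.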